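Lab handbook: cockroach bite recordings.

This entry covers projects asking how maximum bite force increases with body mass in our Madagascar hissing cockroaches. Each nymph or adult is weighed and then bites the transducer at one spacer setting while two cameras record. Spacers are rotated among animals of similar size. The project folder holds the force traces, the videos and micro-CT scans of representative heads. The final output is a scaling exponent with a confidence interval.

The opening angle that gives the strongest bite can differ between small and large animals. A widely gaping nymph may be nearer its optimum than an adult.

1. Express readings as tip forces, correcting for sensor alignment and leverage, so that geometry does not masquerade as a size effect.
2. Group at least eight animals within about 25% of each scanned specimen's mass, covering several spacings, so that angle can be separated from size.
3. Model each group's force from its scan as length-dependent muscle stress × physiological cross-section × cos(pennation) × in-lever/out-lever, because opening changes both fibre length and geometry.
4. Fit the angle of optimal fibre length separately per group, then regress it on mass. This step matters most, since an unjustified common optimum can shift the exponent in the wrong direction.
5. Divide each force by the fraction of peak its own curve predicts at that angle, then refit on log axes, so that peaks are compared.
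6. Confirm that residuals show no angle trend and that any shift survives removing sparse groups, because evidence for such shifts rests on one ant species.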